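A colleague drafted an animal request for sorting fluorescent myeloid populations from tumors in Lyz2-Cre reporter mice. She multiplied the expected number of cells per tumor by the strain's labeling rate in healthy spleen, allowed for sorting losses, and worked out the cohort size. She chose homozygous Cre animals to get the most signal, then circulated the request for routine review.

The spleen rate could inflate your neutrophil yield three- to fourfold, because tumor labeling can stay low even in homozygotes. For mammary tumors with ROSA26-EYFP, provisionally substitute 0.2 for neutrophils and 0.5 for monocytes, macrophages and CD11b+ dendritic cells. Support for these values is narrow and labs disagree, so run an endpoint pilot with your own tumor and reporter. Gate by surface markers, measure fluorescence against Cre-negative tumor bearers, and recalculate. Include blood and lung, expecting lung neutrophils to label better than tumor neutrophils and almost all alveolar macrophages to be positive.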